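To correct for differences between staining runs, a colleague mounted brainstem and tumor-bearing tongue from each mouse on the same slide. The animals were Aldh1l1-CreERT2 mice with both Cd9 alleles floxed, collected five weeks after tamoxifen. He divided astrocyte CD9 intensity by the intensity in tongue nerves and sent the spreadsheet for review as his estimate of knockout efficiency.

The denominator has probably fallen too. Schwann cells make CD9, those in tumor-bearing tongue express Aldh1l1, and this driver can reduce floxed proteins in tongue nerves. His ratio could therefore understate deletion in brain.

He should compare each tissue separately with tamoxifen-treated Cre-negative littermates stained in the same run. In tongue, he should check Aldh1l1 overlap with S100, then average background-subtracted CD9 within S100 outlines for each mouse. Existing evidence is too thin to predict how large the drop will be.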